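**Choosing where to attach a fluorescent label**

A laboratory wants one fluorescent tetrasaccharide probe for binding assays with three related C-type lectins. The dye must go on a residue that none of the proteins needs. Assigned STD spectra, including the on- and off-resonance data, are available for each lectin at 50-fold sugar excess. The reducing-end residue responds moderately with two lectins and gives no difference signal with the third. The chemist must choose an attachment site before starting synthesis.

Most people would average the normalized STD values and attach the dye where the score is lowest. This can select an essential residue. Exchange with the bound state may broaden its protons so severely that they yield no STD, and entering zero makes the site look safe.

Before ranking sites, record the unlabelled sugar alone under matching buffer, field and temperature conditions. Compare every assigned line's height and width with each lectin's unfiltered off-resonance spectrum. Lines already broad in the free sugar leave their positions undetermined.

For lectins causing no marked selective broadening, compute (I_off − I_on)/I_off and normalize to the strongest proton. For any lectin that severely broadens particular signals, discard the percentage map. Treat both its broadened residues and its STD-positive residues as probably involved, and keep that lectin out of numerical averages.

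Prefer a residue that stays sharp and has little or no STD with all three proteins. If the reducing end broadens with the third lectin, avoid it, and check that a competitor restores its lines. Finally, test the finished probe's binding, since an undetected contact does not guarantee room for a dye.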